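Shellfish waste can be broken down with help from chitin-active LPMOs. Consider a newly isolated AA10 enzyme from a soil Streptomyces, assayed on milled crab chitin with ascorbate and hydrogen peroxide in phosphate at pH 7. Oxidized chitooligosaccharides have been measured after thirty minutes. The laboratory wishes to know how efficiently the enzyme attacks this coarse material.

An endpoint cannot distinguish a slow enzyme from one hindered by its buffer. Some LPMOs are reduced about ten times more slowly in phosphate and also die earlier during turnover. Others are barely affected, and the evidence is too sparse to exempt the AA10 family.

Assess three properties in both phosphate and MOPS, holding pH and temperature constant.

For initial rate, follow the reaction from its first moments with 100 µM ascorbate and 50–100 µM H₂O₂. For lifetime, continue to the plateau and record total turnover. Where peroxide remains, consumption that resumes with fresh enzyme reveals inactivation.

For reduction, use anaerobic stopped-flow fluorescence and plot the observed rate constant against ascorbate concentration. The slope is k_red. Reduction is unlikely to limit output when k_red × [ascorbate] greatly exceeds v/n, where v is turnover per enzyme and n is cleavages per reduction, typically about twenty. Poorly accessible chitin can lower n by leaving unbound enzyme to be reoxidized by peroxide. Slow reduction that is harmless on an accessible substrate may therefore matter on coarse particles.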